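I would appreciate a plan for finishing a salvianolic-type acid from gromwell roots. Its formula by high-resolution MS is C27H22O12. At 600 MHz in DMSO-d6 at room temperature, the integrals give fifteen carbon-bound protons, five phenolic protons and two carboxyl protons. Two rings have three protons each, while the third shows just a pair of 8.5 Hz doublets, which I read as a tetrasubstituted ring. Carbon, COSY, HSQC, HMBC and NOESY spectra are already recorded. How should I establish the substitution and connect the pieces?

Your reading of the third ring is sound. A two-proton ring deserves suspicion when the assignments fall short of the formula or a coupling has no partner, because these acids can lose individual C–H signals to broadening in DMSO-d6. Here, fifteen plus five plus two gives all 22 hydrogens, each of them observed. There is no proton left to recover, so you can skip D2O addition and warm spectra and work with your present data.

1. Tabulate every proton's shift, integral and couplings. Use HSQC to pair the fifteen carbon-bound protons with their carbons, noting where two share a methylene carbon.

2. Trace the spin systems in COSY. Separate the three aromatic sets from the aliphatic and olefinic ones. A coupling near 16 Hz identifies a trans double bond.

3. Assign the rings from their splittings. An 8 Hz doublet, a 2 Hz doublet and a matching doublet of doublets indicate 1,2,4-trisubstitution. Your mutually coupled 8.5 Hz doublets belong to adjacent protons, making that ring 1,2,3,4-tetrasubstituted.

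4. Place the nonprotonated carbons by HMBC. Three-bond correlations are usually the strongest within aromatic rings, and the carbon shifts will show which positions carry oxygen.

5. Connect the units through correlations from side-chain protons to ring and carbonyl carbons. Check especially for an oxymethine proton correlating across oxygen to an ester carbonyl or an aromatic carbon.

6. Use NOESY to support the order of the substituents and to locate any ether linkage that gives no HMBC correlation.

7. Confirm that the finished structure uses 27 carbons, 22 hydrogens and 12 oxygens, with seventeen degrees of unsaturation. Compare your shifts with published values for known acids of this formula in the same solvent, and then write up the assignment.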